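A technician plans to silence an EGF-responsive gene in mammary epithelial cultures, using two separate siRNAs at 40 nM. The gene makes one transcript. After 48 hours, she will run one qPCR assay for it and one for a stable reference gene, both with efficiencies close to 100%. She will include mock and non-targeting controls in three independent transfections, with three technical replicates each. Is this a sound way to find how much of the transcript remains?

A hasty result taken from the target's raw threshold cycles would confuse knockdown with differences in how much cDNA entered each well. Her reference assay and controls deal with that, as the derivation shows.

First, decide how many quantities are unknown. When a gene has several isoforms, an siRNA matching just one can raise or lower the others in mammary epithelial cells, and a claim about that isoform requires measuring them all. This gene makes one transcript. There is no sibling to shift and no isoform ratio to misjudge, so one assay covers it.

Second, relate the signal to the starting amount. With doubling in each cycle, N starting copies become N × 2^Ct at the threshold cycle, Ct. The threshold is fixed for a given assay, so N is proportional to 2^(−Ct).

Third, remove differences in input. Target and reference both scale with the cDNA loaded, so dividing one by the other cancels the loading. Average the technical replicates and calculate ΔCt = Ct(target) − Ct(reference). The normalized amount is proportional to 2^(−ΔCt).

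Fourth, compare with the control from the same transfection. Calculate ΔΔCt = ΔCt(siRNA) − ΔCt(non-targeting). The assay constants cancel, leaving a remaining fraction of 2^(−ΔΔCt). A ΔΔCt of 2, for example, would mean that a quarter remains and three quarters has been lost.

Fifth, estimate the uncertainty. For each siRNA, take the mean and confidence interval of the three independent ΔΔCt values, then convert them to fractions. Technical replicates describe pipetting and measurement noise, so they do not count as extra transfections. Compare mock with non-targeting wells to see whether the control siRNA itself disturbs expression.

Her design supplies every term in this calculation. She should go ahead with the single target assay and report the fraction remaining for each siRNA.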